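Can two equally viable batches of cells be trusted to perform alike? B16F10 melanoma cells that have grown crowded produce smaller or fewer tumours in mice, even when injected in the usual number. They probably enter a more mature, slower-growing state. Preparation can thus leave a mark that a fixed dose and a routine quality check both miss.

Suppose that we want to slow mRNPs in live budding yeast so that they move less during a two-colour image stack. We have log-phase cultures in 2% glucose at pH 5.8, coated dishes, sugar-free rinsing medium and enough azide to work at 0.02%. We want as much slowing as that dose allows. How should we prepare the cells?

Handling before treatment is still undecided, and it can set the state in which cells respond. Rinsing here occupies the place of crowding. One might expect its added stress to help, but the known effect is the opposite, so rinsed cells would give more displacement between colours.

Azide added to a growing culture reduces mRNP diffusion by about 60%, whereas the same dose in glucose after a sugar-free wash manages about 30%. Stronger cytosolic acidification may account for the difference. Add azide directly, mount the cells in that same medium, and image at a fixed time, such as 30 minutes. Confirm the slowing against untreated cells, and record the delivery route beside the dose.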